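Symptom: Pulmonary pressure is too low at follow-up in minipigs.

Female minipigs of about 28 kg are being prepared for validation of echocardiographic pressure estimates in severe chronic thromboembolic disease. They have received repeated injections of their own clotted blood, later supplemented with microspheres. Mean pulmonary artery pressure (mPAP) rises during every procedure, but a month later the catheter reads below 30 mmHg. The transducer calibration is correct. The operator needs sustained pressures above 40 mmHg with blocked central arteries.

Likely cause: Nothing durable remains in the large arteries. Clot dissolves, and microspheres settle peripherally. Confirm this by angiography before injecting anything else. Adding beads or short silk snippets risks acute right ventricular failure while leaving chronic pressure mild.

Remedy: Change to long silk alone. It forms persistent, fibrin-coated plugs in the main and lobar arteries, probably by tangling, and needs no clot, beads or drugs. With ethical approval, proceed as follows in new animals.

1. Cut sterile size 0 silk into 15 cm strands. Have 30 ready per session, and expect to use 15–30.
2. Ventilate the anesthetized animal on room air at normocapnia to avoid distorting vascular tone.
3. Advance a long 6 Fr sheath into one pulmonary artery. Swap its valve for a Y-connector and pass a thin catheter to record pressure during injection.
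4. Flush each strand in separately and forcefully from a 10 mL syringe of saline. Allow about an hour.
5. Treat the left side, then the right, then the left, a week apart. On the right, inject beyond the cranial lobe branch so that it stays open.
6. End the three sessions when mPAP exceeds 40, 45 and 50 mmHg, respectively. End sooner for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion.

Verification: Four weeks after the last session, look for mPAP near 50 mmHg. Wedge readings may mislead, so calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, expecting roughly 10 Wood units. Confirm central plugs by angiography and necropsy, and examine the spared lobe for arteriolar medial thickening.

Cautions: Experience is limited to young males at one center, so pilot this in female minipigs. The length works but is not proven optimal. Some animals may die despite the stopping rules. Silk also provokes foreign-body inflammation and imperfectly mimics organized thrombus.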